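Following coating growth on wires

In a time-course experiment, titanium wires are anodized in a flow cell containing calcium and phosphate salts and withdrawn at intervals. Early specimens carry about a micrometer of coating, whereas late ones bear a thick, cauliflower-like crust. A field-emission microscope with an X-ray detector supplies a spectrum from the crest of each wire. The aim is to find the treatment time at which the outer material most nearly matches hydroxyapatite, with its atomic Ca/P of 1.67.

The time should be chosen from line scans across polished sections. Spectra taken from outside a rough coating can give ratios up to around 0.5 higher, making an immature film look finished and good apatite look overtreated. Thin films blend with the titania-rich layer beneath them. In thick crusts, calcium-rich deposits or absorption of phosphorus X-rays may contribute, though neither cause is established. The offset varies between coatings and cannot be subtracted as a constant.

1. Record diffraction patterns and exterior spectra for every time point, eliminating none on its exterior ratio.
2. Cut the wires squarely and stand them in conductive resin. Grind, then polish with diamond followed by colloidal silica.
3. Image each section, measure its layers, and check that the rim has not broken away.
4. Run at least three separate radial scans from the metal outward at 12 kV and 5,000–10,000×, preferably on replicate wires. Collect about three points per micrometer on crusts and ten on thin films. Overlapping points are not replicates.
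5. Identify the outer layer by the fall in titanium and the leveling of calcium and phosphorus. Mark the surface where the latter two drop into the resin.
6. Average the 2 µm immediately inside that mark, leaving out voids and resin. Narrow the interval if it touches the inner layer. For micrometer-thick films, take 0.5 µm and accept some blending.
7. Divide mean calcium atomic percent by mean phosphorus atomic percent for each scan. Plot the mean and spread against time.

The procedure rests on limited agreement with diffraction, so confirm that apatite appears at the selected time. Mixtures can also give 1.67, and carbonated apatite, recognizable by infrared spectroscopy, can exceed it. Include the exterior ratios on the plot, because wet polishing may extract soluble calcium salts.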